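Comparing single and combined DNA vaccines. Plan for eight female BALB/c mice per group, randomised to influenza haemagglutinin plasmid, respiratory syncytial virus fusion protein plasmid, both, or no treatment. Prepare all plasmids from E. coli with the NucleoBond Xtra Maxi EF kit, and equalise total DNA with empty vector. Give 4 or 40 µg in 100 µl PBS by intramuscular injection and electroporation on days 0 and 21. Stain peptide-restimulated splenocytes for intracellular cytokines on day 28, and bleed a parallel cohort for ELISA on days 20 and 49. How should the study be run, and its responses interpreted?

If this study misled despite clean controls, one candidate would be endotoxin carried over from E. coli. Untreated mice receive none, so they could not reveal its adjuvant effect. However, the EF kit is designed to leave less than about 0.1 endotoxin units per microgram. Even 40 µg would then carry at most roughly four units, or 0.4 ng, whereas adjuvant doses in mice are typically micrograms. Such a trace should add little to the stimulation from electroporation and the DNA itself, and equalising DNA keeps it broadly similar across vaccinated groups.

A second candidate is an apparent loss of response in the combination caused simply by giving less of each plasmid. The empty vector prevents this when each antigen's dose is held constant: for example, 20 µg of antigen plasmid plus 20 µg of vector, compared with 20 µg of each antigen plasmid, and likewise 2 plus 2 µg.

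The study can therefore run as planned, without further endotoxin removal. Splenocytes should be restimulated with haemagglutinin and fusion peptides separately, with unstimulated background subtracted. Each single-vaccine group also supplies a DNA- and electroporation-matched negative control for the other antigen. Day 28 staining measures boosted T cell responses, while the day 20 and 49 sera measure primed and boosted binding antibody. Responses above these controls can be attributed to the electroporated vaccines. At matched doses, a lower response in the combination indicates interference, and a similar response supports combining them, although protection itself is not measured.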